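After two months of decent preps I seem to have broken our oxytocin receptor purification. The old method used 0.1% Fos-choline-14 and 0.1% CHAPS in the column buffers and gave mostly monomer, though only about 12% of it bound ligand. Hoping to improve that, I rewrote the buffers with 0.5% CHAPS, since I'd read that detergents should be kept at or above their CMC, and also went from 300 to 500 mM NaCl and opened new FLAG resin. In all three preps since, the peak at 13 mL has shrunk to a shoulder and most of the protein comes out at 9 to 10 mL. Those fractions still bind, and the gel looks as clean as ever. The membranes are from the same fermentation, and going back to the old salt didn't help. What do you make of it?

The extra CHAPS is the most likely cause, so go back to 0.1% and keep Fos-choline-14 at least equal to CHAPS by weight. The CMC rule applies to the mixture as a whole, and 0.1% Fos-choline-14 is already about twenty times its own CMC, so a little CHAPS can join those micelles and preserve binding. You have moved to micelles rich in CHAPS, which is much worse at keeping receptors apart. The material at 9 to 10 mL is therefore probably oligomeric receptor, which would explain the clean gel and retained binding.

Your 12% is plausible for this mixture even when it is working, since Fos-choline readily gives tidy but inactive monomers. Measure binding per mg in the early fractions, using the same final assay detergent as for the old prep, but judge any recipe by the binding in its monomer peak. On a typical 24 mL column the early fractions are near the void, so check that their binding survives 30 minutes at 100,000 g.

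The quickest decisive test is to split one solubilised batch between 0.1% and 0.5% CHAPS, both with 0.1% Fos-choline-14 at 300 mM NaCl on the new resin. The best level may vary by receptor, so add 0.05% and 0.25% arms if you can, and choose the lowest that preserves monomer binding. Equilibrate the SEC column with two volumes of each matching buffer. Reinjecting existing material in the old buffer is faster, but only a return to 13 mL is informative, since aggregation may be irreversible.

If the old recipe also fails, check the resin next. Higher capacity could give a more concentrated eluate that aggregates, so try the old lot or dilute immediately and skip concentrating. After that, suspect the detergent stocks or ageing membranes, and run a standard to check the column.

To improve the active fraction, first include 1 µM ligand and cholesteryl hemisuccinate at a tenth of the detergent weight throughout, if you don't already, removing the ligand before assay. If that isn't enough, replace the mixture from solubilisation onwards. Try 1% DDM with 0.2% cholesteryl hemisuccinate, dropping to 0.05% and 0.01% on the columns, or LMNG with the same additive. Oxytocin receptor needs cholesterol and magnesium for high-affinity agonist binding, so include 5 mM MgCl2 in the assay.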